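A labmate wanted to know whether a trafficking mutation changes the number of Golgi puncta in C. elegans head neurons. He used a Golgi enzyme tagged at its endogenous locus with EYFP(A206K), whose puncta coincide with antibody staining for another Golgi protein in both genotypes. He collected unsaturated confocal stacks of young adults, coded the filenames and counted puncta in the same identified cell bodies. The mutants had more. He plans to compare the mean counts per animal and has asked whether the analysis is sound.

The analysis is sound, and he can go ahead. Puncta in worm neuronal cell bodies deserve suspicion when the fluorophore can make them unaided. Unfused mNeonGreen does so, prominently when overexpressed and more weakly at single copy, and mCherry and ordinary EYFP can also form foci. With those tags, lowering expression or switching termini can preserve the artefact, so a tag-only control and a different fluorophore are needed.

His tag, however, is EYFP with A206K. This is the monomeric form, which stays diffuse in these neurons even when overexpressed, and it is the one he would have been advised to switch to. It is also expressed from the native locus, and the antibody independently identifies the puncta as Golgi. There is no reason to rebuild the strain.

He should apply the same counting threshold to both genotypes, average the cells within each worm and treat animals as the replicates. He can then report the difference in Golgi puncta with its confidence interval, showing the individual animals on the plot.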